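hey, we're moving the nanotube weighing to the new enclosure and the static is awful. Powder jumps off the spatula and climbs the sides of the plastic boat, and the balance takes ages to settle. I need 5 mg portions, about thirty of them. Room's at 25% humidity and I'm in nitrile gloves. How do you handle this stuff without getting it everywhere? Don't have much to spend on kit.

Ditch the plastic boat and use aluminium pans or folded foil with a metal spatula. Earth the spatula and balance, and wear a cheap ESD wrist strap under your glove. Keep the nitriles on, but handle pans with metal tweezers.

Raising the room to 45 to 50% humidity with an evaporative humidifier helps a lot. If powder still jumps, try an antistatic gun on the containers, or borrow a fanless ioniser. Leave the enclosure airflow on, close the draught shield, and clean up with damp wipes.

If the portions end up in the same liquid anyway, weigh about 170 mg once, disperse it and pipette thirty aliquots while stirring. Dry down a couple to check they're even. Otherwise, accept roughly 5 mg, record the actual mass and scale your volumes.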